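When does trying harder get you less? Geneticists can multiply a repeated gene in yeast by nicking the DNA at each end of the repeats. Making both nicks as efficient as possible can yield fewer copies than leaving one weaker, perhaps because coincident breaks are repaired unproductively.

Cell biologists meet something comparable when converting lung organoids into gas-exchanging cells. Removing growth factors while adding a drug gives convincing markers, but can leave unhealthy clumps that resist separation, for reasons unknown. The drug alone leaves more workable cultures. Both fields must measure the wanted output at a gentler setting.

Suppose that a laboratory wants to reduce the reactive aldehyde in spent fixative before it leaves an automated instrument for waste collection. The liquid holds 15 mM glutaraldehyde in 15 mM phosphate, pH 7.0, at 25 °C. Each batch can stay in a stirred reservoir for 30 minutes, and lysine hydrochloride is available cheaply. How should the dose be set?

A cheap reagent invites using as much as possible, which is just how an optimum gets overshot. A heavy dose would be this laboratory's double nick or stripped medium, and reaction within half an hour its usable yield. It could spend more and send out less completely treated liquid.

The resemblance goes no deeper than that. Here the probable culprit is salt, which arrives mole for mole with the lysine. Coloured product forms fastest at about 50 mM, and more slowly at 200 than at 20 mM. An overnight test would conceal this, because high doses finish alike.

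Set the dose from pH-adjusted trials at 20, 50, 100, 150 and 200 mM. Add 50 mM with 150 mM NaCl to see whether salt reproduces the delay. Track absorbance at 437 nm over the 30 minutes, using the 24-hour value only to define completion. Since colour is indirect and even 50 mM leaves it incomplete, let a direct aldehyde assay at 30 minutes decide.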